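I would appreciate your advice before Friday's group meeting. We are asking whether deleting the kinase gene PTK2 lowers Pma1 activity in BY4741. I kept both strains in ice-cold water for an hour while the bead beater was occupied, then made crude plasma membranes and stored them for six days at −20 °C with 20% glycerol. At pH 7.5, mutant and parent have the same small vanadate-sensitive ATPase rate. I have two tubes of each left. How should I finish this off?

A slide saying that the deletion makes no difference could be describing enzymes other than Pma1. Your hour in water was a glucose starvation, which typically leaves about a fifth of the pump's activity. Expect freezing to take about half as well, despite the glycerol. After both, even the parent may have nothing detectable, while oligomycin-sensitive background supplies the whole vanadate response.

Start new cultures, since fresh material will make the greatest difference. Book the bead beater so that cells go straight from glucose medium through harvest to lysis, and finish the assay that same day. Put aside aliquots for the protein assay and gel before anything enters the freezer.

For each strain, run three sets of replicate wells: uninhibited (T), 400 µM vanadate (V) and 40 µM oligomycin (O). The fresh, unstarved parent is your positive control. Take (T − V) − (T − O) as the Pma1 rate, and compare the strains on that value. Make sure neither carries an oligomycin-resistant transporter variant, which would defeat the correction.

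Begin with 10 µg of protein for 60 minutes at 30 °C. Phosphate in nmol equals specific activity × mg protein × minutes, so each nmol/min/mg produces 0.6 nmol. Plan for several tens of nmol from the fresh parent's pump and next to none from the old tubes, where background alone could contribute around ten. Your standards should cover 0–100 nmol and include several points under 10.

Try one old tube of each strain on that plate. If the corrected rates are no larger than the replicate scatter, present them as undetectable and rely on the new preparations. Incubating longer would raise the background along with any signal.

My loss estimates have a narrow basis and may not fit your strain. Colder storage, further purification or assaying near pH 6 might give more activity, but compare fresh and thawed aliquots of a single batch before depending on that.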